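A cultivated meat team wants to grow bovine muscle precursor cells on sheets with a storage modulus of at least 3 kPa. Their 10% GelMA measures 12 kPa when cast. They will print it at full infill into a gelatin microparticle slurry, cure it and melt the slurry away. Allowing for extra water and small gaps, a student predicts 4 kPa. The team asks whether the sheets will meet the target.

**1. What modulus should the team plan for?**

They should divide the cast value by about 15–20, giving 0.6–0.8 kPa. This indicates only the order of magnitude, and the sheets could be softer. They will probably miss the target by a wide margin.

**2. Why is the student's allowance too small?**

It treats each sheet as a nearly solid casting. Slurry particles probably lodge within the ink and leave pores when they melt, however tightly the strands are laid. The resulting loss can exceed tenfold and outweigh a change of supplier or degree of functionalization.

**3. How can the team find its actual loss?**

The divisor is not established across formulations, so they should compare about three separate print batches, freed of slurry, with castings of that ink under identical rheometer settings at 37 °C. The ratio of cast to printed G′ then replaces the divisor. After a day in warm culture medium, a wet-to-freeze-dried mass ratio about double that of the castings would be consistent with severe softening.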